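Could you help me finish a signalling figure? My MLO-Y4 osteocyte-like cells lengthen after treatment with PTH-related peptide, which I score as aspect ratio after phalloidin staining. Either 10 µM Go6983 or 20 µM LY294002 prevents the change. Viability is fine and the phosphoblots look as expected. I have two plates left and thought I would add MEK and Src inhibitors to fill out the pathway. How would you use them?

Spend both plates on your existing hits. Those two drugs reportedly share an effect on L-type calcium channels, which could make PKC and PI3K look necessary when neither is. Healthy cells, convincing blots and further repeats cannot separate these explanations.

Use the first plate for shape, titrating each inhibitor with and without peptide. Include the original drugs, wortmannin up to 1 µM, a PKC inhibitor unrelated to Go6983, nifedipine and diltiazem. Give other wells PMA or forskolin alone to ask whether PKC activation or cAMP suffices. Remember that PMA leaves atypical PKCs untested.

Use the second plate for matching lysates, checking phospho-Akt and PKC substrates through to the endpoint. Replenish wortmannin on both plates, because its decay could give a false negative.

Put a kinase in the figure only if both of its inhibitors prevent lengthening. If the new one silences the kinase and cells still lengthen, label your original result as probably off-target. Any channel arrow should stay dashed until knockdown supports it and you have measured whether the original drugs reduce calcium entry.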